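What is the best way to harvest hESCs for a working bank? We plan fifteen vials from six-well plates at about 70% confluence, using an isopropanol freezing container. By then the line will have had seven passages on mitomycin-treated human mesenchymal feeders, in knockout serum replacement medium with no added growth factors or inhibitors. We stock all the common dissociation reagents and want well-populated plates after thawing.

Best answer: Be careful about choosing a harvest by its reputation for gentleness. That reputation describes the chance that one piece survives, usually under somebody else's conditions. What fills a plate is that chance multiplied by the number of pieces, under yours.

A well makes a modest number of clumps or an enormous number of single cells. This probably helps explain why the textbook choice shortchanges people with your setup. On human mesenchymal feeders without added bFGF, freezing Accutase single cells produces more colonies than freezing collagenase clumps, even with no ROCK inhibitor. There is no reliable figure for the gain, so test matched wells before making all fifteen vials.

After a PBS rinse, use 1 ml of Accutase per well at 37°C until the colonies come apart readily. Nine minutes is a starting guess. Disperse gently, add 4 ml of medium, strain, and pellet for five minutes at 200 × g. Freeze each well in one vial with DMSO. Revive on fresh mesenchymal feeders in your present medium, because adding bFGF cuts single-cell recovery on this layer.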